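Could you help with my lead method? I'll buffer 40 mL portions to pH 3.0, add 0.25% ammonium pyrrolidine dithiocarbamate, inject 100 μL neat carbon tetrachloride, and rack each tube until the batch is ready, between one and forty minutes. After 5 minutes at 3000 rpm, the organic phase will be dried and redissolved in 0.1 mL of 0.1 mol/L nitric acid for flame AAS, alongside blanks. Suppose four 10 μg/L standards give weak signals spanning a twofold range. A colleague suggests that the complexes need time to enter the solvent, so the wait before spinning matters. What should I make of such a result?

Each tube holds 0.4 μg of lead, about 2 nmol, so full recovery into 0.1 mL would give 4 mg/L, which flame AAS should read easily. The chelator is in enormous excess and binds lead quickly. It does decompose in acid over tens of minutes to hours, but nearly all would have to go before it ran short, so that is unlikely to be the main cause with fresh reagent.

Some solvent also dissolves. At roughly 0.8 g/L, 40 mL of water can take up about 20 μL of your carbon tetrachloride. Most therefore remains, and because you dry the whole recovered phase, this should not produce a twofold spread.

Your colleague's idea turns on contact area. In a dispersive extraction, 100 μL broken into droplets around 10 μm across offers roughly 600 cm², and transfer finishes within seconds, making the wait irrelevant. But you inject neat solvent with no disperser or shaking. It will sink as a few drops and pool, offering around 1 cm². The complex diffuses only a millimetre or two in forty minutes, through a liquid column several centimetres tall. Most of the lead never meets the solvent, and what arrives depends on time, stray convection and how the injection broke up. Spinning does little to mix the phases.

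Weak, scattered signals would therefore most likely mean incomplete, transport-limited extraction. Your colleague is right that the wait can matter here, although even a uniform forty minutes would leave recovery poor. Dissolve the 100 μL of carbon tetrachloride in about 1 mL of ethanol and inject it rapidly, checking that the whole tube turns cloudy, or emulsify by vigorous vortexing for a fixed time. Then compare standards spun after one and forty minutes with a direct 4 mg/L standard. I would expect much stronger signals and little remaining dependence on the wait.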